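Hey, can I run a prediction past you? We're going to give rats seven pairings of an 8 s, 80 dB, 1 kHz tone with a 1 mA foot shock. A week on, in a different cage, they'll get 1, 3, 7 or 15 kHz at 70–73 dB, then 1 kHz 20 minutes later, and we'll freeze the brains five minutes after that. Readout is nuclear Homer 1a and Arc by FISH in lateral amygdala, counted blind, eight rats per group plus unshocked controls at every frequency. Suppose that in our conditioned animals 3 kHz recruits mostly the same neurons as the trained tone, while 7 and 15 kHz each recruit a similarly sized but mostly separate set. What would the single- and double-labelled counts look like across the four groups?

The prediction depends on each transcript reporting the right tone. At about 25 minutes, nuclear Homer 1a marks the first presentation, while nuclear Arc marks the one five minutes before collection. Double-labelled cells responded to both.

A misleading result could arise if those windows blurred, which unshocked controls with little signal might not reveal. However, Arc from the first tone should be largely cytoplasmic by then, and the usual 3′ Homer 1a probe cannot yet detect transcription from the second. With brief presentations, crossover should be far too small to make separate populations look shared.

Handling or generalised fear could also activate common cells twice. This would add some overlap everywhere, but would have to rival the tone response to erase the pattern, which is unlikely in a different cage with mostly separate ensembles.

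The 1 and 3 kHz groups should therefore show many double-labelled cells and relatively few singles, with 1 kHz setting a ceiling below 100% overlap. The 7 and 15 kHz groups should show fewer doubles, nearer chance, and more of both Homer 1a-only and Arc-only cells. Total Homer 1a and total Arc counts should each remain similar across groups, so the number of cells carrying any label will be higher at 7 and 15 kHz.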